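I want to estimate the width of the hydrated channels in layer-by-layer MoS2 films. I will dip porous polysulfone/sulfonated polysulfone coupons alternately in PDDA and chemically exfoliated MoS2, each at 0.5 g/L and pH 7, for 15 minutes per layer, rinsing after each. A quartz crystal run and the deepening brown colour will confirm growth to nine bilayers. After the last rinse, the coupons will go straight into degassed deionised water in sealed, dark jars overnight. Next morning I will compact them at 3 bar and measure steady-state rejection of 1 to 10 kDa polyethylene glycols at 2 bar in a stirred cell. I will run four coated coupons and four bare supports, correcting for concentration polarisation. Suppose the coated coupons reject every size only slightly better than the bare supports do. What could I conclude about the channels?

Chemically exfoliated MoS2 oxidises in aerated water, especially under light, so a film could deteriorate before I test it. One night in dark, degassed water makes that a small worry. Whether the film stays attached overnight is a separate matter. Opposite charges would seem enough to hold it, yet limited experimental evidence on PDDA and MoS2 on this support suggests that never-dried coatings can peel away in water as a thin brown skin. A short drying step prevents visible peeling, possibly by improving contact, though that rests on appearance alone.

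Would anything in my plan reveal such a loss? I confirm growth during dipping and never check the coating again after storage. If patches came away, water and PEG would take the easy route through uncovered support, giving just the slight improvement supposed here. Tight channels and wide ones could yield the same curve, so I could assign neither a width nor a lower bound.

I would repeat the preparation at nine bilayers, giving coated and bare coupons 10 minutes at 60 °C before they enter the jars, and stopping there so the support does not dehydrate. This costs some permeability and may tighten the stacks, which I would state with any estimate. Next morning I would compare them with an undried spare, looking for shed film, and measure rejection only on coatings that had stayed whole.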